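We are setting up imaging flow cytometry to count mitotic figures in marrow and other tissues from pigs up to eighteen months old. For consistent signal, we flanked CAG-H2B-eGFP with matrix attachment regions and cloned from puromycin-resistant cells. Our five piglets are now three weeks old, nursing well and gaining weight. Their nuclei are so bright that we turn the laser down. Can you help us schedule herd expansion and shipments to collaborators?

Put expansion and shipments on hold, because three weeks is too early to judge this line. Pigs with such constructs can develop severe neurodegeneration at three to five months. Arrange regular veterinary checks for hind limb lameness, tremor and ataxia, agree on humane endpoints, and examine brain, spinal cord and muscle if signs appear. Breeding cannot be relied on to remove the problem.

Meanwhile, start a replacement with lower expression. Surplus histone fusion is the likeliest culprit, although the integration method, attachment regions and selection have not been excluded.

Target ACTB's 3′ untranslated region with Cas9 and a circular IRES-H2B-eGFP donor with arms of about 1 kb. Leave out the promoter, drug marker, extra polyadenylation signal and intact guide target, and spare actin's coding sequence, stop codon and polyadenylation signal. Sort around day four, then clone uniformly labeled heterozygous colonies with both junctions confirmed.

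This design is compatible with healthy adulthood and breeding. Its signal is roughly half as strong, and you have laser power to spare. Follow the new animals well past five months before distributing them.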